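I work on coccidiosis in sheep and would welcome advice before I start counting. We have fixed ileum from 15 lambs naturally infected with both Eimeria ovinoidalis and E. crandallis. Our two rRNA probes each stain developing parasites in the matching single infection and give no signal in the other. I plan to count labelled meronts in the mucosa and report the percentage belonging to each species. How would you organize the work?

Build it around a third probe, one that recognizes the whole genus, and use that on every lamb. Your species probes could pass both controls yet miss meronts in mixed infections. Percentages of their combined count would still total 100, with the better-detected parasite overstated.

First, take four thin serial sections per block. Stain them for ovinoidalis, for all Eimeria, for crandallis, and with haematoxylin and eosin, so each species section touches the genus section.

Next, run the same series on several single infections of each species. The species density divided by the genus density estimates that probe's relative sensitivity.

Count meronts per unit area in the same stretches of mucosa, using the histology to exclude sexual stages and oocysts consistently. Call the ovinoidalis density A, the crandallis density B and the genus density G. Count extra genus sections to measure ordinary variation between sections.

For each lamb, tabulate A/G, B/G and the unassigned fraction, 1 − (A + B)/G. If A + B agrees with G within that variation, your planned percentages are reasonable. If it is clearly higher, investigate cross-hybridization or faint genus staining. If it is lower, the ovinoidalis share lies between A/G and 1 − B/G, before sampling error.

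Suppose G were 200, A were 90 and B were 30. The apparent 75% could really be anything from 45% to 85%, with 40% unassigned. Call a species predominant only when its lower limit is clearly above half.

Do not divide the unassigned meronts in the observed ratio. Dividing densities by control sensitivities is acceptable only if those are stable between specimens and the corrected sum matches G. Failing that, publish ranges and consider another rRNA target region.

These calculations have not been validated, so check their assumptions. Compare genus staining with histology in your single infections to see whether both species are detected equally. Also screen by PCR for other Eimeria, which lambs commonly carry, because a third species invalidates the bounds. For any lamb lacking the genus comparison, report only which species you detected.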